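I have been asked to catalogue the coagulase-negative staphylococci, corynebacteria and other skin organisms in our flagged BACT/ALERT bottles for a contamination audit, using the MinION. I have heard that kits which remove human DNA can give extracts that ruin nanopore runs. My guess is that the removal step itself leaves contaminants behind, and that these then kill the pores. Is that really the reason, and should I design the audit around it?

I can plan around the failure without being sure of its cause. MolYsis and QIAamp DNA Microbiome do give dilute, impure DNA and no usable sequence, in one laboratory if not more widely. The pore death is something I have only on report, and carried-over contaminants are its likely explanation. The removal step probably adds to the impurity, since a spin to remove host material is said to spoil QIAamp BiOstic Bacteremia extracts too. Still, the difference between kits could come from their purification chemistry instead, so I won't write my guess down as fact.

What settles my choice is how little I stand to gain. Flagged broth is generally mostly microbial, and faultless depletion would bring only about 60% more microbial data.

I'll extract 1–1.5 mL of untreated broth with BiOstic within 28 hours of flagging. Anything below 2.2 for A260/230 or 1.8 for A260/280 gets 1.8× AMPure XP beads. I'll check the human share in the first several bottles, and build the catalogue from direct extracts filtered with NoHuman.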